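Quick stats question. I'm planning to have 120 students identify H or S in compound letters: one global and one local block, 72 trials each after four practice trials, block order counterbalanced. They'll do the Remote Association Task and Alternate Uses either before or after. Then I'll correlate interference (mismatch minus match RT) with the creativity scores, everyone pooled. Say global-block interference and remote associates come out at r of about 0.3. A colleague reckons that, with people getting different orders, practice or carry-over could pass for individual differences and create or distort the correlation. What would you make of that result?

I'd start with what order would have to do to manufacture this correlation. It must shift both interference and remote associates scores, because shifting only one adds noise and tends to weaken r. Block order could well affect interference, since people who have just attended to the small letters may find them harder to ignore. But I see little reason for it to move verbal problem solving much. Doing the creativity tasks before or after could affect both measures through fatigue or priming, so that is the more credible route.

How big would that need to be? To produce 0.3 on its own, order would have to correlate about 0.55 with each measure, meaning a gap between order groups of roughly 1.3 standard deviations on both. That is implausible for a short letter task. Even gaps of 0.4 standard deviations on both would contribute only about 0.04. Four practice trials will leave some early learning in the data, but if match and mismatch trials are intermixed, general speeding largely subtracts out.

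I also wonder about noise in the difference score. With about 36 trials per condition, interference will be only modestly reliable. That usually shrinks a correlation, though, so it doesn't explain this one away.

So I'd take the result as a real, modest association, with a 95% interval of roughly 0.13 to 0.45 and about 9% shared variance. Pooling is reasonable. To answer your colleague, I'd add block order and task order to a regression, expecting the estimate to barely move. With your scoring, a positive r means that people who are more disrupted by the small letters while judging the large one solve more remote associates, which doesn't establish that either causes the other.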